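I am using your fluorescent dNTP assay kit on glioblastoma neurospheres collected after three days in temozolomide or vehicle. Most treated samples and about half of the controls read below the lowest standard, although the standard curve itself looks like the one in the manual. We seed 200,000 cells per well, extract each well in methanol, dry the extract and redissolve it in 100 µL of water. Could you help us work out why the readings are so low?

Most likely the extracts are too dilute. At 10 pmol per million cells, 200,000 cells in 100 µL give only 20 nM. Neurospheres may contain less, and temozolomide can reduce cell numbers further.

Pool wells to obtain one to two million viable cells, counted at harvest from a parallel well, and redissolve in 30 to 50 µL. Disperse the spheres thoroughly in cold 60% methanol, heat at 95 °C for three minutes, then spin and dry the supernatant. Report results per million intact cells, since dead cells lose their nucleotides and can mimic depletion. How much this matters varies, so check viability in both groups.

First, spike a midrange standard into an existing extract. Good recovery supports insufficient material, whereas poor recovery indicates inhibition, so test concentrated extracts at two dilutions. If readings remain low, spike before extraction to check for losses.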